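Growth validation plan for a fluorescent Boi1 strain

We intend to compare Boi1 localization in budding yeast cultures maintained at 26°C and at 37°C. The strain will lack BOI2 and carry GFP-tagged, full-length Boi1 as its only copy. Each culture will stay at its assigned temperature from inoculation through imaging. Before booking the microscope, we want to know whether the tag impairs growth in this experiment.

Validation will use plates at 26°C and 37°C. We will adjust tagged cells and their untagged boi2Δ parent to equal density, spot tenfold dilutions side by side on the medium used for the imaging cultures, and photograph them after two days. We will compare colony size and the last dilution showing growth, using three independent tagged isolates.

Two temperatures are insufficient when the goal is to declare a strain free of temperature sensitivity. Cells depending on certain plasmid-borne, full-length boi1 mutants grow at 26°C and 37°C while failing at 35°C, so classifying a new allele calls for an intermediate plate. Our cultures, however, will be held only at the two temperatures being checked. We are inferring nothing about the interval, and a result at 35°C could not change whether the strain suits this experiment.

The report will describe growth specifically at 26°C and 37°C. If the tagged isolates match their parent under both conditions, we will accept the strain and proceed to imaging.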